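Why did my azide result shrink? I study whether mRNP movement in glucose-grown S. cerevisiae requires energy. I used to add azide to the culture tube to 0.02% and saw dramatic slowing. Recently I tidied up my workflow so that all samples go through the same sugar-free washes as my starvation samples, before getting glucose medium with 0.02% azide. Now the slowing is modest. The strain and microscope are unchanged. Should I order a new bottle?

The washes are the likelier cause. Washing first roughly halves azide's effect on mRNP diffusion, even at an identical dose. Direct addition acidifies the cytosol more, which may explain this, although causation is unproven.

Split one culture and run both deliveries side by side using your current bottle, with untreated and washed-then-refed controls at the same medium pH. After 30 minutes, compare 1 − K(treated)/K(untreated), where K is the diffusion coefficient, alongside ATP, cytosolic pH and cell volume. Then stick to one delivery. Don't pool the datasets or read the dramatic slowing as proof of ATP-driven motion.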